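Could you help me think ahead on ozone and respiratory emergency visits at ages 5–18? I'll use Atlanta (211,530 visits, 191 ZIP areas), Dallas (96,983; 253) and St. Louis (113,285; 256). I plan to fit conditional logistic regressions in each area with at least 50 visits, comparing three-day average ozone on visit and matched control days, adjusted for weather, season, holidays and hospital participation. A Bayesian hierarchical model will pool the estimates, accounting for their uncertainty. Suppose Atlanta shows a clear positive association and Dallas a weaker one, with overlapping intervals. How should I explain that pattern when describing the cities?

Before comparing cities, I would check whether the 50-visit cutoff leaves each well represented. Even losing 49 visits from every area would remove only about 4% of Atlanta's visits, 13% of Dallas's and 11% of St. Louis's. With areas averaging roughly 380 to 1,100 visits, actual losses will be far smaller, so the cutoff is no reason to doubt the comparison.

Atlanta has more than twice Dallas's visits, so with similar ozone variability, the Dallas interval should be roughly 1.5 times as wide. The same true effect could easily look clear in one city and weaker in the other. Overlap alone does not settle whether they differ, so take the posterior difference in log odds ratios directly from your model.

Unless that difference has an interval excluding zero, the pattern needs no city-specific explanation. Give both odds ratios for the same ozone increment and write: "Ozone was positively associated with respiratory visits in Atlanta. The Dallas estimate was smaller and less precise, but the data were compatible with similar associations in both cities."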